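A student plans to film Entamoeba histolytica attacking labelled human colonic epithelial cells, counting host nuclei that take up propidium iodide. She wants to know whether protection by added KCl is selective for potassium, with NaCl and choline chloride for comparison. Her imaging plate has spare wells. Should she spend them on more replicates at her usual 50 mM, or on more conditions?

**1. Which is the better use of the wells?**

She needs more conditions. Sodium and choline chloride can themselves prevent most amoebic killing at 50 mM, for unknown reasons. NaCl can then look almost as good as KCl while being roughly a third as potent. Replicating a nearly saturating dose will not reveal that potency gap.

**2. What belongs on the first plate?**

She should film each salt at 12.5 and 50 mM beside challenged cells with no supplement, the reference that exposes protection by a control. Salt-matched wells without amoebae and with detergent will catch toxicity and altered staining.

**3. If a control protects, how does she decide about potassium?**

She titrates all three salts from about 3 to 50 mM, plus potassium sulfate at half those molarities, plotted as potassium concentration. Taking unsupplemented killing as 100%, she fits half-inhibitory concentrations with confidence intervals and checks the fits against the points. She should conclude that protection is selective only if the potassium salts have similar potency and the control curves lie clearly at higher doses.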